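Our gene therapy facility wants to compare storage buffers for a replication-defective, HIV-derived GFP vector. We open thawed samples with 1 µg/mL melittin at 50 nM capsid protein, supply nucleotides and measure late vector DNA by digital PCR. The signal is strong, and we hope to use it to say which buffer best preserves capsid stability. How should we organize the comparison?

First establish that your signal depends on the capsid stabilizer IP6. Below about 2.5 µg/mL melittin at this input, late DNA can appear without it, perhaps because remaining membrane shelters the cores. Evidence is sparse, so check your reference vector at 1, 2.5, 5, 10 and 20 µg/mL, each with and without 40 µM IP6, including no-dNTP blanks. Divide supplemented by unsupplemented late copies. Compare buffers where that ratio plateaus high and supplemented yield stays strong, with 10 µg/mL as your initial candidate.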